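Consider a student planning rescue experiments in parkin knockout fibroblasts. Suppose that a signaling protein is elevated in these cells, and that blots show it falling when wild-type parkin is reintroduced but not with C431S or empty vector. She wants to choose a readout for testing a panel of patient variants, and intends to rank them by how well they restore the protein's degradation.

**1. Do her blots justify that readout?**

They do not yet justify it. Parkin also represses genes, and C431S can compromise repression. She could end up ranking variants by turnover when the protein is controlled through synthesis.

**2. How can she tell whether this affects her fibroblasts?**

She should measure the target's transcript and protein with vector, wild type and C431S. The mutant stays useful if wild type doesn't lower the transcript or both lower it equally. If it represses less, she should first try catalytically intact parkin with an N-terminal nuclear export signal, delivered stably by lentivirus. After confirming relocation by imaging and fractionation, she must titrate wild type to equal abundance, since a poorly expressed fusion might fail to repress wherever it sits.

**3. How does that comparison guide her choice?**

If the fusion lowers protein but not transcript, she should confirm ubiquitination and a shortened half-life, then score turnover. If only matched wild type lowers either, and it lowers both, she should test promoter occupancy and a reporter without the binding site, then score repression if those support it.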